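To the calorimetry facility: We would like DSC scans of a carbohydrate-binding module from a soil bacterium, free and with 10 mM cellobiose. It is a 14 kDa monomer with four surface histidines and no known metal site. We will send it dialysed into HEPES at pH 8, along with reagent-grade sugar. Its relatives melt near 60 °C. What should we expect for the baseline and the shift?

Reply: Your two scans assume that the only binding partner present is the one you supply. Proteins meet large volumes of solution during preparation and can gather trace substances from them, and whatever prefers the folded form delays melting. A ligand used in great excess can also deliver a meaningful dose of its own impurities.

With this module, one thinks first of leftover carbohydrate, but the histidines offer a foothold for metal as well. A metal impurity of just 0.1 mol% in your cellobiose would supply 10 µM. The baseline could therefore come out high, making the module seem tougher than it is, and part of any upward shift could be wrongly assigned to sugar. For your protein this is only a suspicion, and we can't put a number on it.

Having no metal site does not stop a protein from acquiring zinc or a similar ion that may raise its Tm, so please send paired samples. Leave one set untreated. For the other, mix protein, buffer and cellobiose separately with washed, buffer-equilibrated Chelex resin, about 50 mg/mL for an hour. Remove the resin, transfer to metal-free plastic, and recheck pH and concentration. We will scan both sets in triplicate, with and without sugar. If metal contributes, the treated protein should melt lower, and 1 mM EDTA should give a similar value. We will calculate your shift from the treated pair.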